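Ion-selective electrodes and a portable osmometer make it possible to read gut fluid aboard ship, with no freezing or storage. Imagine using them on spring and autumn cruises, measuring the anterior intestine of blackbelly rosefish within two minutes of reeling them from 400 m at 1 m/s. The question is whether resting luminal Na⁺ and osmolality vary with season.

Start from what produces a reading:

Deck reading = value at depth + change during capture + measurement error.

Measuring aboard addresses only the last term, because the fish has already spent eight minutes on the line. Freshly landed rosefish have more than three times the anterior Na⁺ of recovered ones, about half again the osmolality, and lower Mg²⁺. Incoming seawater is the likely explanation, but it has yet to be demonstrated.

Now subtract spring from autumn. The capture term cancels only if it is equal on both cruises, which you cannot assume.

To let that term fade, hold fish at habitat temperature, 6°C, with daily water changes, and stagger sampling over weeks until readings level off. This estimates resting values, which may or may not match wild fish feeding at depth.

To probe the term itself, compare equally fasted, recovered fish at rest and straight after a tow reproducing the ascent's duration and warming. Put a non-absorbed tracer in both groups' seawater. Extra tracer with higher Na⁺ and lower Mg²⁺ after towing would mark deck readings as affected by capture.

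Compare seasons using recovered fish, and report shipboard readings separately.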